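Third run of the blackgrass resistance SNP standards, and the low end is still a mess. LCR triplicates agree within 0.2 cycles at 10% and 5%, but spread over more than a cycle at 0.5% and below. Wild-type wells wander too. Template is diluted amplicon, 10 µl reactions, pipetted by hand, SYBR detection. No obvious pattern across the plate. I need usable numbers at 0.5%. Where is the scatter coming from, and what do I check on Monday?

The scatter most likely comes from background ligation. Wandering wild-type wells suggest that rare, early misligations are being amplified, and at 0.5% they rival your real signal. Tight high standards largely clear your pipetting. The other candidates are sporadic amplicon carryover and too few resistant copies after dilution.

On Monday, calculate the copies first. You want at least a few hundred resistant copies per well at 0.5%, since around ten will scatter through sampling alone. Make fresh dilutions in low-bind tubes with about 10 ng/µl carrier, such as tRNA. Then run six replicates each of water, wild type and 0.5% under three conditions: unchanged, with tenfold more template, and with half the probes and ligation 2°C warmer.

If more template tightens the 0.5% wells, you were short of copies or competing with template-independent ligation, so keep the higher input. If wild type moves earlier along with the standard, mismatch ligation sets your floor, and the stricter conditions should widen the gap. Occasional early water wells under all conditions point to carryover, so replace working stocks and set up away from amplified products.

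Check the fluorescence read hold too, since misligation probably continues there, even above the probe Tms. On a second run, use the shortest reliable hold, a degree warmer if the melt curve shows the product stays double-stranded, and see whether wild type comes up later and tighter.

Aim for 0.5% sitting about three cycles ahead of wild type, with an SD below 0.3 cycles. If it separates but stays noisy, average six replicates. If it still overlaps, move to allele-specific qPCR or digital PCR.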